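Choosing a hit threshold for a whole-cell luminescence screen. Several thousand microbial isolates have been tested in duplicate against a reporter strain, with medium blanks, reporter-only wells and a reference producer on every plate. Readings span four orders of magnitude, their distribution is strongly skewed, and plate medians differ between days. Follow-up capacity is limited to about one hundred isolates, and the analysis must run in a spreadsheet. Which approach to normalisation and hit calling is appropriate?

Use log-transformed readings, normalise to each plate's median, and select by rank. Logs reduce the skew and turn multiplicative day effects into offsets, while ranking matches the threshold to your capacity. If live isolates shared wells with the reporter, put those reading at background first, because competition alone can cause partial dimming.

First check each plate's controls, and repeat plates where the reference producer is not clearly separated from reporter-only wells. Use the blanks to define a detection floor, such as their mean plus four standard deviations, and raise lower readings to that value. This avoids negative numbers from blank subtraction and stops you ranking noise among dark wells. Check that the reference producer reaches this floor before using it to call hits.

Take LOG10 of each reading and subtract the median log value of the isolates on that plate, excluding controls. A score of −1 then means tenfold less light than a typical isolate. This assumes most isolates are inactive. If plates contain many producers or were grouped by taxon, normalise to the reporter-only wells throughout instead.

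To judge what exceeds noise, divide each score by 1.4826 times the median absolute deviation of that day's scores. The deviation is MEDIAN(ABS(range-MEDIAN(range))), entered as an array formula in older spreadsheets. For isolates above the floor, a resulting robust z-score below −3 in both duplicates is a sensible starting filter, though it is not a formal significance test.

List isolates with both duplicates at the floor first. Rank the other qualifying isolates by the weaker of their two log reductions, so that one failed well cannot create a hit. Take about 80 from the top, and use the remaining places for strongly discordant duplicates and moderate hits from unusual taxa or sources. If fewer qualify, do not fill the list with noise. If many tie at the floor, choose for diversity, since the strongest inhibitors often make known antibiotics.

Before committing, plot the duplicates against each other and colour the scores in plate layout to expose edge or dispensing effects. If the reporter was added in agar, retest near misses with it in broth, since poorly diffusing antibiotics can leave a glowing rim of survivors. Confirm hits from fresh cultures with a zone or growth assay, because reduced light can also reflect pigment, acidification or oxygen competition.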